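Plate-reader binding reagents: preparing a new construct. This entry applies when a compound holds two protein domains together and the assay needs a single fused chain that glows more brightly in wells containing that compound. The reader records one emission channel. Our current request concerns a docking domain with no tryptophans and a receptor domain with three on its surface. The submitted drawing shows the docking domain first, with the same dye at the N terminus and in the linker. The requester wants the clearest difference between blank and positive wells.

All three tryptophans lie in the domain farther from the N-terminal dye.

1. Move the receptor domain first, because tryptophan quenching needs close contact.
2. Keep only the N-terminal dye, followed by about eight flexible residues. Two dyes may quench each other even after binding, and quenching adds to the response only if binding releases it.
3. Compare wells containing saturating compound with solvent-only wells, because fold brightening is what matters.
4. Test the reverse order if material allows, because evidence for this layout comes from only one domain pair.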